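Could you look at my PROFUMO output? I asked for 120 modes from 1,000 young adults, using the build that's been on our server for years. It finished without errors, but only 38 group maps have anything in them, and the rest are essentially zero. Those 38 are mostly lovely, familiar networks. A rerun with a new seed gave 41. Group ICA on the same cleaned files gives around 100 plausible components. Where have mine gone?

They have most likely been pruned by the model. PROFUMO shrinks modes with too little support towards zero, and older builds can keep only about 40, even with 1,000 subjects. ICA returns however many you request. Getting 38 and then 41 points to a systematic limit, so more seeds won't help.

I'd install a current release with stochastic inference (sPROFUMO), which was developed for large cohorts and supports 100 or more modes. Upgrading alone may not be enough, so also smooth to about 5 mm FWHM, keep smoothness uniform across cortex and subcortex, and turn off subject-level SVD reduction, which can discard weak signals.

Ask for 120 to 150 with batches of about 50 subjects, and initialise from your ICA maps if your version allows it. Pilot on 100 to 200 people, saving intermediate models, though the full cohort may support more modes. Modes that start healthy and fade indicate pruning, while modes empty from the outset implicate initialisation or data reduction. Count the non-empty, non-artefactual modes at both group and subject level.

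If you still lose them, check two settings. Too small a degrees of freedom correction downweights the data and encourages pruning, so compare it with the recommended value for your smoothness and raise it cautiously. Any low-rank data reduction you can't avoid should also retain comfortably more dimensions than you have modes.

Meanwhile, correlate your 38 maps with the ICA maps. You'll probably find several ICA components inside each mode. If broad networks suit your question, the survivors are usable once you drop the empty modes and recompute the network matrices. Treat those edges cautiously, since merging distinct signals into one time course can create spurious connections. If you need finer nodes now, use your ICA with dual regression.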